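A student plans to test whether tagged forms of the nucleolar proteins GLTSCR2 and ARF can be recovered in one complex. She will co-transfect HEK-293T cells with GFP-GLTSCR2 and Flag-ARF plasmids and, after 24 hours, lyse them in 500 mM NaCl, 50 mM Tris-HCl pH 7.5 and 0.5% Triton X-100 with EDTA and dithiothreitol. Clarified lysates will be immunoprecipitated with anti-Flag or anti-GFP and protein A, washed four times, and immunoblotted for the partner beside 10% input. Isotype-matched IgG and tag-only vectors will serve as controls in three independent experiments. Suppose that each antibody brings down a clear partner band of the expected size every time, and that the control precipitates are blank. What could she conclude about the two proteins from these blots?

Let's start with what else could put a partner band in these lanes. Both proteins are basic and potentially sticky, so we might worry about binding to beads, antibody or tags, or about nucleolar debris coming down with them. But the lysates are clarified, the IgG and tag-only precipitates are blank, and recovery works in both directions. Background would have to be strong with both antibodies yet absent from every control, which is unlikely.

Next, could overexpression drive an association that is rare at normal concentrations? It could, and that would matter if we were making a claim about the endogenous proteins. Her question is whether the tagged forms can be recovered together, so high expression is simply one of the stated conditions. Extraction in 500 mM NaCl also disfavours weak electrostatic sticking.

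We should also ask whether something bridges them, since the nucleolus is full of RNA and shared partners such as nucleophosmin. High salt reduces that possibility without excluding it. However, a bridged pair is still in one complex, so this only limits what we can say about direct contact.

She can therefore conclude that GFP-GLTSCR2 and Flag-ARF, co-expressed in HEK-293T cells, are specifically and reproducibly recovered in a common complex under these high-salt conditions. The design answers her question as it stands. Direct binding and association at endogenous levels would be separate claims, tested with purified proteins and endogenous immunoprecipitation, respectively.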